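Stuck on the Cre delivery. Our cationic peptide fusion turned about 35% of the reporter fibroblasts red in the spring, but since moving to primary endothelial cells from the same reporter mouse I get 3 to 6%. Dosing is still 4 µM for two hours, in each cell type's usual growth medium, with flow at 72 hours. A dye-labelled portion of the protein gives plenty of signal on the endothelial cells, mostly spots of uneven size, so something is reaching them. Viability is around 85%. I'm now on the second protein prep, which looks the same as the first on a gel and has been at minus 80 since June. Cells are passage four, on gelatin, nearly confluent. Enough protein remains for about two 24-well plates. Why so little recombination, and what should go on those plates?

My first suspect is the medium. Many endothelial growth media contain heparin, often at around 90 µg/mL, which binds cationic peptides and blocks their attachment to cell surface heparan sulfate. Check the recipe, including the growth supplement. Higher serum would add to the problem, and your uneven spots could be aggregates sitting on the cells or gelatin.

Next is endosomal trapping, which also gives spots and may be worse in nearly confluent primary cells. Third is a less active second prep, since a gel says nothing about Cre activity.

Use the first plate to separate these, with cells at about 70% confluence and eight conditions in triplicate. Keep 4 µM for two hours and flow at 72 hours.

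For endothelial cells, run no protein, protein in complete medium, protein in serum-free, heparin-free basal medium, that basal condition with heparin added back, and that basal condition with 100 µM chloroquine during dosing. For fibroblasts, run no protein, protein in their usual medium, and protein in endothelial medium. Rinse twice with basal medium first, spin the thawed protein and measure the supernatant concentration. Dosing in 250 µL will stretch your supply.

If basal medium rescues recombination and heparin takes it away again, you have your answer. Rescue that survives added heparin points to serum or another supplement, while a gain with chloroquine points to trapping. If fibroblasts fall well short of 35% in their own medium, suspect the prep and test it on a loxP substrate in vitro before using more.

Hold the second plate until you have that result, then try 1, 2 and 4 µM in the best condition, for two or four hours, once or on consecutive days, watching viability. Also give spare endothelial cells Cre mRNA or adenoviral Cre. That costs no protein, confirms the reporter responds in these cells, and is your fallback if you simply need them recombined.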